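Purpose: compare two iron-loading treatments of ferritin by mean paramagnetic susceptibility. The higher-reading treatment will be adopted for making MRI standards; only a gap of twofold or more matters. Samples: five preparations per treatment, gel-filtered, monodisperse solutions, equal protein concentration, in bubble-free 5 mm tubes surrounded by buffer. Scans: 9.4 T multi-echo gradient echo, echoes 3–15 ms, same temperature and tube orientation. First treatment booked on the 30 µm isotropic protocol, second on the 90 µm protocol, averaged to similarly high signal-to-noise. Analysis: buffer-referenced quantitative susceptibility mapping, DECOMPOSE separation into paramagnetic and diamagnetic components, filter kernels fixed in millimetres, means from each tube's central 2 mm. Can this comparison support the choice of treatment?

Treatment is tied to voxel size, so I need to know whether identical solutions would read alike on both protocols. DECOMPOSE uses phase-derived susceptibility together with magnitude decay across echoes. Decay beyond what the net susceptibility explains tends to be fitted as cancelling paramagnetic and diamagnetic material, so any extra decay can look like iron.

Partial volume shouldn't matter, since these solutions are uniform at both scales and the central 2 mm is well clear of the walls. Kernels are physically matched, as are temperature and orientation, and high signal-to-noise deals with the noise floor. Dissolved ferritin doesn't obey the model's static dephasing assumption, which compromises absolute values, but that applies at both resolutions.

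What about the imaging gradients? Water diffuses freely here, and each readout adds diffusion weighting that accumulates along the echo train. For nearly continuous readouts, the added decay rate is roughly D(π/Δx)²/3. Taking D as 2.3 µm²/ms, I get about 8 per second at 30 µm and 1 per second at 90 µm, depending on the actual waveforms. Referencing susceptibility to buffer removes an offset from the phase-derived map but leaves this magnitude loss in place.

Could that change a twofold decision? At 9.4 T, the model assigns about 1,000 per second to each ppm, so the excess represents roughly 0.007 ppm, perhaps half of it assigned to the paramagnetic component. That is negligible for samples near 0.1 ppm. So I need a rough idea of where these solutions will fall. No concentration is given, but they are deliberately iron-loaded preparations meant to serve as MRI standards. Even a modest 1 mg/mL of ferritin is about 2 µM protein, and 1,000 iron atoms per molecule makes that 2 mM iron, or a little over 0.1 mg/mL. Ferritin contributes roughly 1.3 ppm per mg/mL of iron, which puts such a solution near 0.15 ppm. An error of a few thousandths of a ppm is then a few percent, while the decision turns on one treatment reading double the other. For the error to rival that gap, the samples would have to be so close to buffer that neither made a useful standard.

Nothing else in the tubes distinguishes the protocols. The molecules are about 12 nm across and monodisperse, with aggregates removed and no bubbles, so a large voxel simply holds more of the same mixture. Five preparations per treatment will show how the gap compares with ordinary preparation scatter.

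The comparison can support the choice. I would scan as booked and adopt the higher-reading treatment if the tube-centre means differ by twofold or more.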